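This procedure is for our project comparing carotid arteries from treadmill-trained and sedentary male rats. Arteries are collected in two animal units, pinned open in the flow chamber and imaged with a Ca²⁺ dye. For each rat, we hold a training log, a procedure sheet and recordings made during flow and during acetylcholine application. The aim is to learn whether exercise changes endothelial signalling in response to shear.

A quick analysis could blame inactivity for an artery that was silenced at euthanasia. Pentoject can suppress almost all flow signalling, even in washed tissue that responds well to acetylcholine.

1. Use rising CO₂ at the approved fill rate in both units, then exsanguinate femorally. This preserves the carotids and their flow response.
2. Log every drug, including brand, manufacturer, batch and excipients. Euthatal spares the response, so "pentobarbital" tells us too little.
3. Before adopting or changing a barbiturate, check its flow responses against CO₂ in a few rats. The brand evidence comes from one laboratory, and standardising on an unchecked product could silence both groups.
4. Apply 2–2.5 dyn/cm² without agonist, which should activate nearly all cells. Shear equals 6ηQ/(wh²), with viscosity η in poise, flow Q in cm³/s, and channel width w and fluid gap h in cm.
5. Score 100 nM acetylcholine separately, because it probably bypasses the suppressed step. If both stimuli fail, suspect injury or poor loading. If only flow fails, check perfusion and read the drug log.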